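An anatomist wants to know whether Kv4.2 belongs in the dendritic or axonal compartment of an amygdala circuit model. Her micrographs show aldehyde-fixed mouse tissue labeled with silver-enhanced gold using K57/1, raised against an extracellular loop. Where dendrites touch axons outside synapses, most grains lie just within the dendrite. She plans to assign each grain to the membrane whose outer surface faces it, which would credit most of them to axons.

**Does her rule identify the membrane carrying the channel?**

It probably picks the wrong one. In fixed rodent amygdala, K57/1 marks the cytoplasmic side, contrary to what its immunogen predicts. Grains lining the inside of a dendrite therefore point to dendritic Kv4.2. Her rule would put that conductance in the neighboring axon.

**How should she establish a better rule?**

She should tally grains on both sides of crisply cross-sectioned membranes, favoring stretches without a closely apposed axon. She should compare side and distribution with a C-terminal Kv4.2 antibody, require loss of labeling in identically treated knockouts, and use peroxidase to see which profile fills. These checks matter because the reversal rests on limited qualitative evidence for this antibody alone.

**What should go into the model?**

If the checks agree, she should assign membrane-adjacent grains to the profile containing them, set aside ambiguous ones, and recalculate grains per membrane length for each compartment. Dendritic enrichment supports a dendritic conductance, although its magnitude requires physiological measurements. The channel's native orientation needs no revision.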